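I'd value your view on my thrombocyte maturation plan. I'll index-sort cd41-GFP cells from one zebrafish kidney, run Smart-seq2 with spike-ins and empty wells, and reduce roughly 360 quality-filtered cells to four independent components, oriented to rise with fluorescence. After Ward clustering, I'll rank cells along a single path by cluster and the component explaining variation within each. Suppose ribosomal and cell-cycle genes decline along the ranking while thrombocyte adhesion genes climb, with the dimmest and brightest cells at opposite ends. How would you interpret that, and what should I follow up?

I have two physically separate measurements to work with. Index sorting records accumulated GFP protein driven by the cd41 promoter, while Smart-seq2 samples each cell's current mRNA. In zebrafish kidney, dim cells include progenitors and bright cells are largely thrombocytes, so brightness is a sensible guide to maturity.

Could the analysis manufacture the order? A single-path ranking always returns a sequence, and orienting components by fluorescence makes the dim-to-bright direction partly built in. But flipping a component's sign cannot create coordinated gene expression. With no maturation signal, I would expect clusters reflecting depth, plate or stress, with no particular reason for adhesion genes to rise as both growth programmes fall. Another algorithm would probably shuffle neighbours, but is unlikely to overturn that broad contrast. Two discrete populations joined end to end could imitate a smooth transition, so I would look for intermediate cells in the unsmoothed data.

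Could RNA content mislead me? Abundant thrombocyte transcripts can shrink everything else's share, and small cells lose more genes to dropout. Yet poor capture alone would not selectively raise adhesion genes alongside independently measured GFP. The spike-ins let me distinguish absolute from relative changes, and the empty wells show whether background is appreciable.

I would interpret the pattern as thrombocyte maturation, with proliferating, biosynthetically active progenitors giving way to cells that leave the cycle and acquire adhesive function. The ranking gives an approximate order of states in this kidney, without measuring elapsed time or proving that every dim cell becomes a thrombocyte. I would follow up by sorting dim, intermediate and bright cells from further fish for EdU incorporation, morphology and expression of itga2b, gp1bb and mpl, with circulating thrombocytes as the mature reference. I expect EdU labelling to fall with brightness, and would prioritise regulators that switch on around cell-cycle exit for functional testing.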